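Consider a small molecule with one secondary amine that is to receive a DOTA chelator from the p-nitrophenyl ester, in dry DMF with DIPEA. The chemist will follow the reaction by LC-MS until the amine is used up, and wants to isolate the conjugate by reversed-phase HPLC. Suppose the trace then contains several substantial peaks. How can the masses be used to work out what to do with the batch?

Forming the amide adds DOTA less one water, so the product weighs amine + 386.18. Replacing a hydrogen with a p-nitrophenyl group adds 121.02, and bench experience is that the chelator can carry up to three. Hence M = amine + 386.18 + 121.02n.

Peaks with n = 1–3 have therefore already coupled. Counting them as failure misreads the reaction, and collecting only n = 0 discards them.

The assumed step is that the extra groups are esters, which base and trace water could hydrolyse faster when warm. That would return them to product. What is known is that heating clears them for sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers. The route is workable, without being shown superior to immediate purification.

For another scaffold, hold one aliquot at room temperature and one at 70 °C for 3 hours, each with an internal standard, and heat the batch only if product rises more in the hot one.

The default for a heat-tolerant ligand showing adducts is thus to stir at 70 °C for 3 hours before concentrating or acidifying, check for product growth, and purify.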